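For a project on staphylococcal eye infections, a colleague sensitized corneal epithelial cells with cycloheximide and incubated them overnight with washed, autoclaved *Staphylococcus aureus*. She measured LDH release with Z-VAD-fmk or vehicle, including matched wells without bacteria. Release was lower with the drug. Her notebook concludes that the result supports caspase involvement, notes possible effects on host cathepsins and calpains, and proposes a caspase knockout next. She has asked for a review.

Her reading is sound. When live *S. aureus* reaches the epithelial cytosol, protection is harder to interpret, because Z-VAD-fmk also inhibits staphopain A, a bacterial protease that promotes apoptosis-like death. Her bacteria were autoclaved, so they carry no active staphopain and cannot secrete any. No bacterial protease controls are needed. She should subtract the matched bacteria-free values, report protection as 1 − (drug LDH / vehicle LDH), keep her caveat about host enzymes, and proceed with the knockout as planned.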